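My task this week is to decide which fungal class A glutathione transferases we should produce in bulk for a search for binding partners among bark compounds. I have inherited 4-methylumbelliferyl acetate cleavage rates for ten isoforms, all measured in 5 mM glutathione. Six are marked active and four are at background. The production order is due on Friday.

I can't order from half the picture. Such enzymes can split this ester slowly on their own, and glutathione can either quicken or conceal that reaction. Those four might be excellent reporters.

Before Friday I'll run all ten for an hour at pH 8.0, using 2 µM protein and 200 µM ester, plus or minus 5 mM glutathione. Each condition gets scored separately against its matching no-enzyme wells. I'll order the isoforms with clear glutathione-free rates, since inhibition of that reaction is how we'll detect bark compounds binding.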